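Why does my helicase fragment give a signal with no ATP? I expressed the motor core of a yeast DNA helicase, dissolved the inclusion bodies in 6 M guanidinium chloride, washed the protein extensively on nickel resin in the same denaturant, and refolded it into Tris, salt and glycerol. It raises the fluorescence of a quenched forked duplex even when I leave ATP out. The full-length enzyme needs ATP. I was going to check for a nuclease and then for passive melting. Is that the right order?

Yes, go ahead. There is a third explanation that sometimes comes first, but your preparation excludes it. A helicase core purified in its folded state can apparently keep nucleotide from the cells through a column and overnight dialysis, even when the full-length protein does not. With such a sample, you would compare A260/A280 ratios, dialyze further and retest. Your protein, however, was washed while unfolded in 6 M guanidinium chloride. It had no pocket to hold nucleotide, and the refolding buffer supplied none.

Run the reaction products on a denaturing gel beside untreated substrate. Shortened strands or released dye indicate a nuclease, which raises fluorescence by cutting the label away from its quencher.

If the strands are intact, remove the protein with SDS and proteinase K and look for separated strands on a native gel. Include an unlabeled copy of the fluorescent strand in the stop mix to limit reannealing. Then titrate the protein. Passive melting generally needs enough protein to coat the released strands, and preincubation with unrelated single-stranded DNA should suppress it.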